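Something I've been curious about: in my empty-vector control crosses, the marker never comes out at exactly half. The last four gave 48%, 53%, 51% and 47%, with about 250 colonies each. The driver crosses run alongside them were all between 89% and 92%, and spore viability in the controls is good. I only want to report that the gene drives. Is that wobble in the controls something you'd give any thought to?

No, that wobble is just what sampling gives you. With 250 colonies and a true transmission of 50%, the standard error is about 3 percentage points, so roughly 95% of control crosses should land between 44% and 56%. Yours are all within one standard error of half, and together they average 49.8% over about 1,000 colonies. The driver crosses, at 89% to 92%, are far beyond anything that scatter could produce, so you can report that the gene drives without repeating anything.

For the write-up, I would:

1. Show each cross as its own point, with a line at 50%, so readers can see how reproducible the effect is.
2. Give the numbers of colonies with and without the marker for each cross, along with the pooled percentages and 95% binomial confidence intervals. For the controls, that interval is about 47% to 53%.
3. Compare the pooled driver and empty-vector counts with Fisher's exact test or a G-test. Pooling is reasonable because the replicates agree so well.

Include the good spore viability of the controls too, as it helps show that the vector and marker are harmless on their own.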